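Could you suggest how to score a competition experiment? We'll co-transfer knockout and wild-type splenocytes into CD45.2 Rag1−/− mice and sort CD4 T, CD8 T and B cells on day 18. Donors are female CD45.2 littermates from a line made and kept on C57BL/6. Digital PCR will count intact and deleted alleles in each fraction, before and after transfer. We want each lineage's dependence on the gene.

Most people would worry about host lymphocytes adding intact alleles, but Rag1−/− mice have no mature T or B cells.

I also asked whether your reference cells might have talents of their own, as when a protein-production line makes a faulty receptor look normal, possibly by folding it better. In transfers like yours, wild-type CD45.1 CD8 cells can inexplicably beat wild-type CD45.2 cells two- to tenfold while other lineages stay even, so that pairing needs a wild-type baseline.

That confusion requires donors from different stocks. Yours share parents, background and CD45 allele, and you distinguish them by the deletion itself.

Use the ordinary calculation. For each mouse and lineage, divide the deleted-to-intact ratio at harvest by its input value and take log2. Report the mean and confidence interval, reading zero as equal performance and −1 as a twofold knockout disadvantage.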